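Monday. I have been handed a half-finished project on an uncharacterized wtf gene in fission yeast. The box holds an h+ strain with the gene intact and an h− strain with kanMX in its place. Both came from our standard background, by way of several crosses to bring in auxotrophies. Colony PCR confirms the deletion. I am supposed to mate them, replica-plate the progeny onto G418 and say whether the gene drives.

Those earlier crosses bother me. In any of them, a paralog could have picked up part of my gene by conversion and become an antidote. It would rescue deletion spores, and if both parents inherited it, I could see 50% transmission from a real driver.

So sequencing comes first. I will rank the family by protein similarity to my gene's poison and start with close relatives that lack the short poison transcript or its start codon. Imperfect matches stay on my list, since conversion could have improved them.

I need DNA from these two tubes, primers in unique flanks, and Sanger reads across every candidate and the target locus. Bands would miss substitutions, and short reads could land on the wrong paralog. Then I will align each allele against the reference, the other parent and the driver, watching the last exon, repeat number and C terminus.

Nobody knows how often this happens, and a match is only a suspicion. If I find one, I will delete it in both parents and cross with and without it. If there is still no drive, I will test one integrated copy against empty vector in a divergent isolate before writing "inactive."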